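**Does the whole response belong to the intended target?**

Physiologists apply S0859 to airway cultures to block bicarbonate uptake, and follow the falling current. The compound also causes a brief rise, probably by activating chloride channels, so fitting the entire trace misstates the inhibition. Any analysis that assumes one action will silently absorb a second.

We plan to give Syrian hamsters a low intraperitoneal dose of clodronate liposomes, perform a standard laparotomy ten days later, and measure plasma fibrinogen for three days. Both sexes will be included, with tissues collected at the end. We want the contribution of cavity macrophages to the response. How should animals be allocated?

Two groups would suffice only if the treatment altered one contributor. Here the likely second is the Kupffer cell, whose signals encourage liver fibrinogen production. Disturbing it could inflate the cavity's apparent share and, unlike the airway transient, leave lasting changes.

In mice, even 0.0625 mg, which clears cavity residents without overt neutrophilia, kills most Kupffer cells within 24 hours and apparently some omental macrophages. TIM4-negative replacements then restore liver counts. Suspect this in hamsters, and allocate animals to find out.

1. Reserve treated and control animals for lavage, liver and omentum sampling at 24 hours and at surgery.
2. Validate replacement markers in hamsters, since normal endpoint totals cannot prove sparing.
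3. Add a depleted group given purified cavity macrophages, after piloting engraftment.
4. Claim a cavity-specific contribution only with rescue or demonstrated sparing of the other tissues.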